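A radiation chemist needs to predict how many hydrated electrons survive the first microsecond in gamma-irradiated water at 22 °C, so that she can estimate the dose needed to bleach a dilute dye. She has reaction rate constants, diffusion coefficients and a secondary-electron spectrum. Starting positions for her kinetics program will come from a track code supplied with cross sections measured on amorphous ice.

The starting positions rest on ice scattering data, and those positions control how many electrons escape recombination.

Each elastic collision erases a fraction 1 − ⟨cos θ⟩ of an electron's directional memory, so σ_mt = σ_el(1 − ⟨cos θ⟩). Over a long slowing-down path L, a random walk gives ⟨r²⟩ ≈ 2L/(nσ_mt), where n = 33.4 nm⁻³. Distance therefore varies as 1/√σ_mt.

Ice values, even properly used as isotropic momentum-transfer cross sections, are too small for the liquid. Electrons, particularly below 20 eV, can land several times too far away, inflating predicted survival. The shortfall depends on energy, so no constant multiplier removes it.

It follows that both factors in σ_mt should describe the liquid. Set σ_el = 1/(nλ_el) using liquid-microjet mean free paths, and draw deflections from their companion angular distributions.

Laboratories report mixed results, so test the distances before computing yields. Compare with photoinjection below 2.5 eV and with the radiolysis root-mean-square separation, about 7–8 nm, at 8–14 eV.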